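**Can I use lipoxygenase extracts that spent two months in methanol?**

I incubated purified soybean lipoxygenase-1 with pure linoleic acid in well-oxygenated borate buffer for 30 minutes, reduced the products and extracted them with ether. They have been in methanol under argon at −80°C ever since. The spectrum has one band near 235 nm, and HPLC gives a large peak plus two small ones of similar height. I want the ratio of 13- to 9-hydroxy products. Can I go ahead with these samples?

Yes, you can use them. Methanol storage causes trouble when an extract contains a leukotriene A-type epoxide. The one derived from α-linolenic acid apparently lasts far longer than leukotriene A4, survives extraction and slowly gives a 1:1 pair of 9-methoxy-16-hydroxy artifacts. Such samples show triene absorption around 260, 270 and 280 nm.

Your substrate is linoleic acid, which has only two double bonds and cannot give that epoxytriene by this route. Your single band at 235 nm fits ordinary conjugated hydroxy dienes, and these keep well in cold methanol. Two small peaks of similar height are no reason to suspect otherwise, and they are probably minor positional or geometric isomers.

Evaporate a portion under nitrogen, dissolve it in your mobile phase and separate the isomers by normal-phase HPLC at 235 nm. Assign the peaks with authentic 13- and 9-hydroxyoctadecadienoic acid standards. Isomers of matching geometry have nearly equal molar absorptivities, so their area ratio gives your answer. The remaining material can go back into the freezer in methanol.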